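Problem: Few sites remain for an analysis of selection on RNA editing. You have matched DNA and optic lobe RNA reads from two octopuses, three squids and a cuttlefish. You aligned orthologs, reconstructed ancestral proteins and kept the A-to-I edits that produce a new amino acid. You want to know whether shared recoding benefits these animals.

The filter removed restorative edits. An ancestral G shows only that G was once tolerated, which adaptive editing also requires. Put those sites back, and test whether simple preferences for A or G explain their fate.

1. For each ancestor-to-descendant path, ignore the tested species when filtering alignments and calling editing. Require editing in two others, at least one descending from that ancestor, and average their levels.
2. Count nonsynonymous and synonymous sites edited above 10% (N, S) and below 5% (Nw, Sw).
3. Assuming weak sites prefer A and stronger unwanted editing is purged at least as efficiently, at most NA = S × Nw/Sw strong sites prefer A.
4. Measure background nonsynonymous and synonymous A-to-G rates (RN, RS) at ancestral adenosines retained in two other species.
5. Expect at least NA × RN + (N − NA) × RS substitutions. Simulate rate and count uncertainty to judge any shortfall.

A significant deficit supports adaptation among these sites collectively. Labs disagree about coleoid replacement rates for unresolved reasons, so vary the species set and the ancestral editing rule separately.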